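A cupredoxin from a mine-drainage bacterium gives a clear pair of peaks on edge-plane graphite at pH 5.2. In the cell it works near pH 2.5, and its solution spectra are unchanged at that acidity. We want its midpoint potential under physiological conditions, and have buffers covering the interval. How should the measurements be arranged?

Finish the essential measurements at pH 5.2, then descend in small steps, taking a fresh film to each pH and back.

The reason follows from the signal. A baseline-subtracted peak on a current–potential plot has area

S = nFAvΓf,

where n is electrons per molecule, F is Faraday's constant, A is electrode area, v is scan rate, Γ is coverage and f is the electroactive fraction.

Solution spectra constrain neither Γ nor f. Acid can permanently lower f, probably because the surface distorts the highly charged protein, even at its native pH. A single-film titration would carry that damage into every later point.

Back at pH 5.2 and the same scan rate, the constants cancel:

R = S(final)/S(initial) = (Γf)final/(Γf)initial.

Buffer changes also remove protein, so compare R with a control given identical swaps at pH 5.2. A clear shortfall marks the limit. Discard that film and take no midpoint from a collapsed wave.

Because R measures a product, distinguishing missing from altered protein requires surface infrared spectroscopy. Evidence for this failure is narrow, so measure each protein and surface separately.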